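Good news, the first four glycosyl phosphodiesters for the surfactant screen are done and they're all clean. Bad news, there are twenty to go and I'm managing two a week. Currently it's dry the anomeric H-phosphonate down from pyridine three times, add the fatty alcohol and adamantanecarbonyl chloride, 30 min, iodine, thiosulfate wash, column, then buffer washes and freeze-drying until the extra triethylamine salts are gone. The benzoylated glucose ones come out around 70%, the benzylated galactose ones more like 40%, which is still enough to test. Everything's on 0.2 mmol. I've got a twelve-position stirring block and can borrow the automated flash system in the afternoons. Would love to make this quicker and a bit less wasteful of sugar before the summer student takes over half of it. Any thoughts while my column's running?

I'd run six at a time and cut down the desalting, since purification is your bottleneck. Dry each H-phosphonate in bulk and dispense it from a fresh stock. Couple in the morning, staggering the starts so nothing waits for iodine, then flash that afternoon with 0 to 20% methanol in dichloromethane containing 0.5% triethylamine.

Wash with triethylammonium bicarbonate before the column to remove chloride and iodide, whose salts won't freeze-dry away. Afterwards, do one wash and freeze-dry the whole set together. If they emulsify, use a C18 cartridge, washing with water and eluting with methanol. Check the triethylammonium integral, since excess salt will skew surfactant measurements.

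The galactose loss may be pyridine displacing the activated phosphorus group, because benzyl ethers make the sugar more reactive. A very polar, charring spot with the glycosyl pyridinium mass would support that. If it's there, try two 0.05 mmol reactions, one for 5 to 10 minutes in pyridine at 0 °C and one dried from toluene and run in 2,6-lutidine, which is much less nucleophilic. Allow the second about a day at room temperature, following it by TLC and phosphorus NMR, and make up its iodine in 50:1 lutidine/water. Use 4 to 5 equivalents of alcohol, add the acid chloride last and oxidise cold.

If neither helps, which is quite possible, accept 40%, and halve the scale if the screen allows. Keep the glucose series in pyridine and give it to the student, starting with a repeat of one you've already made.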